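Why might a hamster in a cold room with short days take months to hibernate? Because it is well fed. Food shortage is a strong trigger in Syrian hamsters, and an artificial winter without it understates their readiness.

Now consider HeLa cells sensing double-stranded RNA. An alarm from their internal vesicles hardly kills them, until another sensor shuts down protein synthesis. In each case, supplying half the circumstances makes a real influence look feeble.

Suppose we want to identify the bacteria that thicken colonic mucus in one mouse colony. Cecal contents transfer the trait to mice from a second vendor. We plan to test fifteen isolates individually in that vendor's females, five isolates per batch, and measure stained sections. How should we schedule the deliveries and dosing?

Before opening the calendar, notice that we too are presenting one influence without its accompaniments, which may silence it. The isolate is our cold room or vesicle alarm. Its fellow bacteria may be our food shortage or second sensor. Whole contents bring them along, but purchased mice may lack them, so three punctual batches could miss a driver.

We can't name those partners, so schedule around the affected colony, where they live. First reserve time to find an antibiotic that durably removes the trait while sparing some residents. Then allow each batch two weeks of drug, eight days of isolate gavage, and time for mucus to respond. Put untreated and antibiotic-only colony mates in every batch.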